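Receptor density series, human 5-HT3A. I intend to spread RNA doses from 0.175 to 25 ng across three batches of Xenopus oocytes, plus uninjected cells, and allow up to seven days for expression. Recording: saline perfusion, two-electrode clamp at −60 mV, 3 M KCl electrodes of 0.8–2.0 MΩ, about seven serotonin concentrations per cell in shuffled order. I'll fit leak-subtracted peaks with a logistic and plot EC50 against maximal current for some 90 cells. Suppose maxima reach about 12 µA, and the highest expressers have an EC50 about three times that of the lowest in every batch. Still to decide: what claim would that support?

The obvious reading is that apparent serotonin sensitivity falls as functional receptor expression rises. The trend recurs within each batch, so differences between frogs do not explain it, and shuffling keeps application order from being tied to concentration.

The thing that could undo it is poorer voltage control in cells with large currents. The electrode resistances are not the relevant series resistance, because voltage is sensed separately from current injection. Driving 12 µA through 2 MΩ takes 24 V, within the range of a standard oocyte amplifier. The error arises mainly in the bath and ground path. Taking roughly 0.1–1 kΩ for that path gives about 1–12 mV at the largest peaks, or 2–20% of the driving force.

That error also has a direction. It compresses the biggest responses most, so the curve reaches half of its measured maximum at a lower concentration. With a Hill slope of around 2, even the upper estimate would lower EC50 by only about 10%. Voltage error is therefore far too small to give a threefold shift, and it pushes the opposite way.

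The reading holds. The supported claim is that, in oocytes, the apparent serotonin EC50 of human 5-HT3A rises with expression level, by about threefold over this range, with maximal current serving as the index of receptor density. I'll show the relationship by batch and describe it as a change in potency, since EC50 does not separate binding from gating.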